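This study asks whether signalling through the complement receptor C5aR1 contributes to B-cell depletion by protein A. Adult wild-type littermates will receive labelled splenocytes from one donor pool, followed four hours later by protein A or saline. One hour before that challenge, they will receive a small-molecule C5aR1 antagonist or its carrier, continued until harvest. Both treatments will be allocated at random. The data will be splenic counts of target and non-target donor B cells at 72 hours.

The analysis will compare the four randomised groups directly.

Protein A must bind host IgG, so a comparison between a lifelong knockout and wild-types could be distorted by differences in antibody amount or subclass. That design would call for giving both genotypes a common IgG preparation. Here, all animals develop as wild-types, and the receptor is blocked only an hour before challenge. Their antibody pools are already established and differ between groups only by chance. No IgG supplementation arms are therefore planned.

1. The individual mouse will be the experimental unit. Exclusions will be limited to documented injection or sample failures and decided before treatment codes are revealed.
2. An analyst blinded to allocation will apply common gates and express recovered target cells as a fraction of those transferred.
3. Depletion in each protein A recipient will be calculated as 1 − (target recovery / mean saline recovery), using saline mice from the same antagonist or carrier arm.
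4. The primary estimate will be mean depletion with carrier minus mean depletion with antagonist. Its 95% confidence interval will account for variation in all four groups.
5. The two saline groups will be compared to detect any effect of the antagonist alone. Non-target recovery will be examined for nonspecific cell loss.
6. Blockade will be verified by testing blood neutrophil responses to C5a around challenge and at the end of a dosing interval. Without adequate blockade, an unchanged depletion value will be considered uninformative.

The 72-hour count will be the sole primary endpoint, because the question concerns the final extent of deletion.

Reduced depletion under verified blockade will be read as evidence that C5aR1 signalling contributes, subject to the antagonist's selectivity. If the interval excludes the smallest reduction of interest, fixed before dosing begins, the report will state that this signalling is not required under these conditions. An interval covering both zero and that reduction will be reported as inconclusive.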